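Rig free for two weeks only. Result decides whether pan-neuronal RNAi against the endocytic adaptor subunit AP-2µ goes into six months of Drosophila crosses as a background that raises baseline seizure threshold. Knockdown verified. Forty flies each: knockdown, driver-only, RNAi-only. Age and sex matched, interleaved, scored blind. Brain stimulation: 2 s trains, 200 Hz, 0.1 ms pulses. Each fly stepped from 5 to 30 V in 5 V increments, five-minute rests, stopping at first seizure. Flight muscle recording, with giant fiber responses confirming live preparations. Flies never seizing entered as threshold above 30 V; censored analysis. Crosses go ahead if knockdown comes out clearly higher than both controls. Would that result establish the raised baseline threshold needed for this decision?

Let's see what a higher number would have to mean. It must come from the knockdown, reflect a real failure to seize, and describe a fly that hasn't already been stimulated. Verified knockdown, both parental controls, matching and blinding cover the first. Giant fiber responses show that a silent fly has a working output pathway, and censoring handles those that never seize.

It's the word baseline I'm less sure of. A fly seizing at 25 V has already had four trains of 400 pulses each. Calling that its baseline assumes those trains left nothing behind, or at least affected every genotype equally. But a train can depress synapses and alter later susceptibility without causing a seizure, so stopping at the first seizure doesn't settle it.

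Would five minutes clear that? It might in controls, but AP-2 helps recycle synaptic vesicles, so you've targeted part of the recovery machinery. Knockdown flies could start with a normal threshold, recover incompletely from the early steps, and become harder to seize as you climb. You'd get a clear difference from both controls, produced by the staircase itself. The giant fiber check wouldn't exclude this, since that robust pathway can carry test responses while the circuits that generate seizures are depressed. I don't know that this happens, but nothing in the design separates it from the result you want, and six months depend on the difference.

So the staircase alone wouldn't establish a raised baseline. I'd spend the two weeks giving each fly just one train. Use the first couple of days to find two or three voltages spanning the controls' middle to high seizure probabilities, then randomise fresh flies of all three genotypes among them. Start the crosses if the knockdown seizes clearly less often than both controls on that first exposure.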